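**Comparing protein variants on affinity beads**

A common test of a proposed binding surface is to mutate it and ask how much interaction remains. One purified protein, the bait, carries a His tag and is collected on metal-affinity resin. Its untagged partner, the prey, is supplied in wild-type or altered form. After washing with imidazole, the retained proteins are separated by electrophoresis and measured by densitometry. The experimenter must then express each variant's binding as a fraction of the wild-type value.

Although the bait band looks like a convenient internal standard, it may itself respond to binding. Stringent washes remove some bait, and for certain pairs less is removed when prey is bound. Division by recovered bait then penalizes the best binder and understates mutant defects. How widely this occurs has not been established.

The safer reference is a constant bait input. Use equal resin volumes, washes and gel loads, and calibrate each protein with its own standards on the same gel. For every variant and dose, measure prey recovered with bait, P, and without bait, B. At a given dose:

Relative binding = (P − B) for the mutant / (P − B) for wild type

Report bait recovery alongside, together with that of a reaction lacking prey. When independent replicates show only random departures from this control, division by recovered bait is permissible and may reduce noise. When departures track the prey, that quotient describes only the composition of the retained material.

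Because the signal combines association with retention, it is semiquantitative and should be corroborated using another means of immobilization.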